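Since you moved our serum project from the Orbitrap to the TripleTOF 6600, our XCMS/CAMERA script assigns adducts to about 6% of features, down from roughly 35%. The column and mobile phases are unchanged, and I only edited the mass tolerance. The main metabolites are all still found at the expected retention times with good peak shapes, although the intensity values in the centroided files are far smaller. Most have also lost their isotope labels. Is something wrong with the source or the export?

Probably neither. My bet is that the script still has intensity thresholds suited to the Orbitrap. TripleTOF intensities are on a much smaller scale, so the main ions pass while their weaker isotopes and adducts get discarded, leaving CAMERA nothing to pair.

To confirm, open a centroided file and find the carbon-13 peak, 1.003 higher, for a few metabolites that lost their labels. If it's there but missing from the XCMS table, peak picking is responsible. Start with the prefilter off, using prefilter = c(0, 0), noise = 0 and snthresh = 6 on a few pooled QCs. Even the default of c(3, 100) can be too high, and lowering snthresh can't compensate because the prefilter acts first. Expect a slower run and more features. If junk floods in, raise the prefilter only as far as known metabolites, including weak and early ones, keep their isotopes and adducts. Scale down any later intensity filters too.

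If the isotopes are in the table but unlabeled, check CAMERA's own tolerances, which are separate from centWave's. Try 10-15 ppm in findIsotopes and findAdducts, with about 15-25 ppm in centWave. If partners land in different groups, lower cor_eic_th to about 0.5 or skip groupCorr, since true adducts can differ in peak shape.

If they show in the vendor viewer but not the centroided file, reconvert with msconvert, with peak picking first and no threshold filter. I'd only look at the source if the isotope labels return and adducts remain scarce in the raw spectra. Different sources make different adducts, so you may not regain exactly 35%.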